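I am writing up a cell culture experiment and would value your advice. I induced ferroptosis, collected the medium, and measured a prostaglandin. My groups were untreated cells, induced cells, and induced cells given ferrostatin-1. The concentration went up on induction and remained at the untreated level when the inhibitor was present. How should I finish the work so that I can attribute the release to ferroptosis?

Your co-treated cells need their own baseline. Ferrostatin-1 can depress prostaglandin production in healthy cells, which could hide an undiminished response to induction. How much it does so in your cells has to be measured.

Repeat the experiment with vehicle (V), inducer (I), inhibitor only (F), inducer with inhibitor (IF), and cell-free medium (M). Keep serum and timing identical, and track cell counts and death.

Make sure F is quantifiable, then use F/V to gauge basal suppression. Fit a two-way ANOVA to log concentrations and examine the interaction, reporting concentrations and confidence intervals. You have rescue beyond the basal effect if IF/F is around one and clearly under I/V. Matching ratios settle nothing about dependence.

Call it release only if I is above both V and M, because dying cells stop consuming the medium's oxylipins. Then corroborate with another inducer and with FSP1 overexpression, including uninduced overexpressing cells.

Until then, write that the prostaglandin rose with induction and stayed at untreated levels with co-treatment, and that suppression of basal production was not excluded.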